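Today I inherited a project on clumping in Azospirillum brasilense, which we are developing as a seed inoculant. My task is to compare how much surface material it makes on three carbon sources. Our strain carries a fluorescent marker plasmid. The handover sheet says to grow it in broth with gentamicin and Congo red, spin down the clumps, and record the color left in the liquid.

The gentamicin is only there to hold the plasmid, but it could precipitate Congo red, which I would mistake for uptake by the clumps. A sterile reference might lose a different amount, so I cannot simply subtract it.

I will select in the precultures only, exchange their medium for antibiotic-free broth, and run all three carbon sources and every control without gentamicin. The precipitation is known from LB, so I will also incubate and spin our own sterile dye broths with and without the drug and look for red sediment.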